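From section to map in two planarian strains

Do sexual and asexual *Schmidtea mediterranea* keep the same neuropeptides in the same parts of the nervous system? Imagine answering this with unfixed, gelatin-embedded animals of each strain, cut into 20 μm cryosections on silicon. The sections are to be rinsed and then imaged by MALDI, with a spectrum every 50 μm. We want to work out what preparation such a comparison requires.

Ordinarily one would dry with nitrogen or a desiccator, but both crack these rinsed sections. Maps inherit the dried tissue's shape, so we want the liquid removed gently. Evaporation creates capillary forces, which may cause the cracks. A supercritical fluid leaves without a liquid surface, avoiding those forces. Supercritical drying does minimize cracking, by an unmeasured margin, though stiffening in solvent could be the real reason.

For both strains, therefore, replace isopropanol with liquid CO₂, hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi and vent.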